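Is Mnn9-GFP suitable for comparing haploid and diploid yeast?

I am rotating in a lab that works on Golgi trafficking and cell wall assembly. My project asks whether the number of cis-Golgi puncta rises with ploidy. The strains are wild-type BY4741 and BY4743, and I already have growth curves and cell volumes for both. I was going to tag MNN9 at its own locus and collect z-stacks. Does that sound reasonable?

Yes, use Mnn9-GFP. This marker can mislead in mutants with defective glycosylation or retrograde transport, where the fusion may be poorly tolerated or the enzyme depleted from otherwise present cisternae. Both of your strains are wild type for those processes, so that concern does not apply. Tag both copies in the diploid so that all Mnn9 is labeled in each strain, and verify the integrations. Then image log-phase cultures under identical conditions and report puncta per cell and per unit volume, since diploids are larger.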